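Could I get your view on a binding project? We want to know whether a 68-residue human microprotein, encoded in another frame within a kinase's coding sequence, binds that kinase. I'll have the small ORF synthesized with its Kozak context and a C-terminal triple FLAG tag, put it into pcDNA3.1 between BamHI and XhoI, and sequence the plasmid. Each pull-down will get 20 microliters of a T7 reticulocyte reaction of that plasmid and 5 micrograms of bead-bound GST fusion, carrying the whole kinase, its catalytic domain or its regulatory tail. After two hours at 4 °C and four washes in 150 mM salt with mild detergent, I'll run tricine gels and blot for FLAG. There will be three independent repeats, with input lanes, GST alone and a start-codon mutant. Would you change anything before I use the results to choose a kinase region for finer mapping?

The overlapping reading frames look like the obvious complication, but they should be harmless in this format. Your synthesized ORF carries only a short stretch of kinase sequence, and FLAG is in the microprotein's frame alone. Conversely, any GST construct spanning the overlap contains the small ORF, but it is unlikely to be translated efficiently and survive purification in amounts that could block five micrograms of bait.

Expression and detection also look sound. pcDNA3.1 has a T7 promoter upstream of your insert, the Kozak context suits reticulocyte lysate, and sequencing will confirm orientation and frame. The tagged product should be around 10 to 11 kDa, which suits tricine gels. Globin runs nearby and could distort the input lanes or add background, but most will wash off the beads, and the start-codon mutant will show which band depends on your ORF.

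A small, possibly disordered protein could be sticky. GST alone will expose binding to the tag or beads, while comparing the two fragments across three repeats will show whether there is a consistent preference. A lysate protein such as a chaperone could bridge the interaction, which I cannot exclude, but that limits a claim of direct binding without preventing you from locating the region responsible. I am least sure about a negative result, since a weak complex may not survive four washes and an isolated domain may fold poorly. The whole kinase gives you the reference for that: if it binds and neither fragment does, the site may span the boundary, lie outside both, or need the intact fold.

I would go ahead without changes. Take forward whichever region reproducibly recovers the microprotein above GST alone, with the most confidence if the whole kinase does so too.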